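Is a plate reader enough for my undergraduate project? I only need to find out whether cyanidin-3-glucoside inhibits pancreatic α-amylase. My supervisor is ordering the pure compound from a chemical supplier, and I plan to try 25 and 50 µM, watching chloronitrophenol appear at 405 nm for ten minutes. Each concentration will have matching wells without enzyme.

Yes, it is. The deciding detail is that you are buying the pure glucoside. Commercial anthocyanin-3-glucosides show their inhibition by absorbance at 25–50 µM, and yours also inhibits when the reaction is followed by its heat.

I would answer differently for pigment prepared from black carrot. Some of those preparations match or exceed the control rate even after blank subtraction, yet inhibit in a calorimeter at 100 µM. Not every lab gets the same result, so with a plant preparation you would check whether it changes your chloronitrophenol calibration, and take any unchanged or increased rate to calorimetry.

For your compound, allow an hour in assay buffer before starting, and keep 50 µM as your top dose, since it absorbs some 405 nm light. Run replicates, including controls with the same solvent and no inhibitor. Take the initial slopes, subtract the matching blanks, and divide each by the corrected control slope. A ratio reliably below one means inhibition. Book the plate reader and run it as planned.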